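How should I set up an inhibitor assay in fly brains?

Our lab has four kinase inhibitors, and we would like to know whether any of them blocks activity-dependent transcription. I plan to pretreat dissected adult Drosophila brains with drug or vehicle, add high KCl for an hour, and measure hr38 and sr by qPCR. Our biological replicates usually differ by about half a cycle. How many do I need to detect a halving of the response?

Before adding replicates, lengthen the KCl treatment to 90 minutes. One hour is a good choice for optogenetics or thermogenetics, but KCl induction is slower and leaves you very little to inhibit by then.

Work it out with cycle shift = log2(fold change). At an hour, hr38 is up roughly 2.5-fold, or 1.3 cycles. Halving the rise above baseline leaves 1.75-fold, or 0.8 cycles. That difference is about the size of your scatter, and sr offers even less room. Most of what is induced so early is stress-related anyway.

Use 85–90 mM KCl, cutting NaCl by the amount of KCl added, and keep drug or vehicle present until you lyse at 90 minutes. Give each treatment a normal-saline partner of equal duration, and include some freshly dissected brains. Treat hr38 as your primary readout.

This timing has not been mapped thoroughly, so try vehicle alone at 60, 90 and 120 minutes if you can. Then calculate your replicate number from the induction and scatter you actually get.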